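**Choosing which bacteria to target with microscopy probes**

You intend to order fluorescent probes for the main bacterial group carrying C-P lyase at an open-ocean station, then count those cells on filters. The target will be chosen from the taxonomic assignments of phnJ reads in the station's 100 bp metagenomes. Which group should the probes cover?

Choose a target only after phnI, phnJ and phnM have been compared by lineage. In pooled short-read ocean data, phnJ points mostly to Actinomycetia, phnI to Alphaproteobacteria and phnM to both. Surface phnJ is also often around ten times as abundant as phnI, even against curated references. Your probe order could therefore depend on which subunit you happened to search.

**Procedure:** Divide each gene's hits by its length and its mean copies per carrier. Scale to the mean hits per length of recA, atpD, tufA, gyrB and hsp70. Compare totals, best-hit groups and changes across the same samples.

**If one group produces an excess:** Check roughly 100 of its reads in a general protein database. See whether its genomes encode the other subunits and whether your references cover them. Try discarding confirmed mismatches or filling reference gaps, then recount, though agreement isn't assured.

**Decision:** Order for one group if all three genes identify it. Otherwise, record each gene's result, treat the main carrier as undetermined, and cover both groups as candidates.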